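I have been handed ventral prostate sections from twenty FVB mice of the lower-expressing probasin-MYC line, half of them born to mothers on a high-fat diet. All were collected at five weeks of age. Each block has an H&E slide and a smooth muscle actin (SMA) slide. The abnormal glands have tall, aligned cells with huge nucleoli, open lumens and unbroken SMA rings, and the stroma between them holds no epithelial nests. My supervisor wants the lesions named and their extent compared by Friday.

Do I need more than these two stains? I would if I had to decide whether glands without a muscle sheath were invading. That difficulty comes once MYC mice develop cribriform lesions, which can shed nearly all their SMA while keeping basal cells and staying in situ. A firm carcinoma call then needs infiltration plus complete loss of keratin 5 or p63.

These animals are five weeks old, though. In this line I expect prostatic intraepithelial neoplasia (PIN) by four weeks, occasional cribriform lesions from eight, and microinvasion at around a year. The slides agree, since every ring is whole and nothing bridges a lumen or enters stroma. The huge nucleoli are ordinary for PIN. There is no doubtful border for a basal stain to settle.

So I will use the slides I have. I will mask the diet labels, score PIN on H&E, and divide affected gland profiles by total profiles for each mouse. Then I will compare diets, allowing for shared litters because the mothers received the food.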